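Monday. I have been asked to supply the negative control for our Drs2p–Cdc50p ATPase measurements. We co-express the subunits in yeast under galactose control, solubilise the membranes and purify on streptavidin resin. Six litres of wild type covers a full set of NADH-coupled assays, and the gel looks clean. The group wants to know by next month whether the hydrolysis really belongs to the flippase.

My first instinct is six litres of D560N, removing the phosphorylated aspartate. But that substitution sharply reduces expression of Cdc50p as well as Drs2p, so I would have little to assay. A silent eluate would also prove little, since any ATPase that travels with the complex would be depleted too.

I will make E342Q as the main control. It blocks dephosphorylation, keeps Cdc50p and purifies like wild type. It should still become phosphorylated, so D560N stays in reserve for work requiring no phosphoenzyme.

First I will grow small cultures alongside wild type and blot equal membrane protein for both subunits. If both are scarce there, adjusting the column will not help. Next I will compare pilot eluates from equal culture volumes against wild-type dilutions. I have no reliable fold value for the loss, so I must measure r, mutant yield per litre over wild-type yield per litre, and grow 6/r litres.

I want normal amounts of both subunits, similar background and no stimulation by phosphatidylinositol-4-phosphate with phosphatidylserine present.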